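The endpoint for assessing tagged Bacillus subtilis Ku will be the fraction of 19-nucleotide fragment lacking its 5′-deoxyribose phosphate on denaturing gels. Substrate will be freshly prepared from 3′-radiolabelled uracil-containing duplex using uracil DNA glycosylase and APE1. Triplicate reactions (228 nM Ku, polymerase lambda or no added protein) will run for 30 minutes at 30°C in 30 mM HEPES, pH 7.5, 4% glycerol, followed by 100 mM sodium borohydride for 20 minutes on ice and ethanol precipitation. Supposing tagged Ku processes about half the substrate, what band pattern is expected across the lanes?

Let's follow the labelled strand. The glycosylase removes uracil, and APE1 cuts on the 5′ side of that site, leaving our 19-mer with a 5′-deoxyribose phosphate. The label sits at the other end, so we see the fragment both before and after it loses the sugar.

Could that sugar fall off unaided? It can, by β-elimination, but near neutral pH its lifetime is on the scale of hours or longer. To mimic half conversion, it would need a half-life of about 30 minutes. HEPES lacks the primary amine that would form a Schiff base, 4% glycerol should do little, and residual glycosylase, APE1 and magnesium are at most weak promoters shared by every lane. With fresh substrate, we might roughly expect a background of a few percent to ten percent, which the no-protein lane measures.

What else does the workup do? Borohydride makes the mixture more alkaline, which favours elimination, but at 100 mM on ice, reduction should win comfortably. The reduced sugar then survives precipitation, heating and electrophoresis. Borohydride can also trap enzyme covalently on DNA, but only molecules in the Schiff base state at that moment, probably a minor share after 30 minutes. Ethanol precipitation and tube surfaces may lose some short DNA, but two fragments differing by one sugar phosphate should be recovered alike, preserving their ratio.

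So we expect a closely spaced doublet, with the reduced sugar-bearing fragment above and the faster, 5′-phosphorylated 19-mer below. The no-protein lanes should show mainly the upper band with a faint lower one. Polymerase lambda should give mainly the lower band, and Ku should give two bands of roughly equal intensity. We score lower over upper plus lower, correcting for the no-protein background.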